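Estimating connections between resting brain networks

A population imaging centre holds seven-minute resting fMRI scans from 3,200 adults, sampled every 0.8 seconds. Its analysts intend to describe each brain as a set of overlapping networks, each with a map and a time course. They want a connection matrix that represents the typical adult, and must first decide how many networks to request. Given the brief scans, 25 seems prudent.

Request 100 and 150 modes in stochastic PROFUMO (sPROFUMO), keeping 25 only as a reference. Although there are more edges to estimate, connectivity becomes sparser and far more alike across people, even with brief scans. The probable explanation is that a coarse mode squeezes several distinct signals into one time course, producing spurious edges. Larger fits retain the broad networks and add overlapping modes for their parts.

Before comparing fits, count the non-empty, non-artefactual modes at group and subject level. Classic PROFUMO may leave only about 40, and changing version may not be enough. Ample subjects, uniform smoothness near 5 mm FWHM and omitting subject-level SVD reduction are also thought to help.

Next, calculate partial correlations among all surviving modes with Tikhonov regularisation of 0.01. Apply z = atanh(r), and correlate the upper triangles between people. The group prior could inflate this agreement, so repeat with time courses regressed without it. Settle the dimensionality by cross-validated prediction of a trait outside your main analysis. Do not extrapolate to small samples or beyond 150 modes.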